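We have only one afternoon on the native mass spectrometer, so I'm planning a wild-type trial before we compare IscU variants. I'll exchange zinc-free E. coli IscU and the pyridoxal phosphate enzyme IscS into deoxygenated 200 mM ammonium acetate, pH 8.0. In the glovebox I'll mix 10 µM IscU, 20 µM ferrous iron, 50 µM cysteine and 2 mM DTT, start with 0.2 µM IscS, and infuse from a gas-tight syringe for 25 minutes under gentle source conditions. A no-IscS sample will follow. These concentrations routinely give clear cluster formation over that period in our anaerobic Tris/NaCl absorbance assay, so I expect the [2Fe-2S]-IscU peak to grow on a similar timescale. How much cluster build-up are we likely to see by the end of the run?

Your expectation needs enough substrate, exclusion of oxygen, a cluster that survives spraying, and a reaction that runs as fast in ammonium acetate as in Tris/NaCl.

The iron allows at most 10 µM [2Fe-2S], or one per IscU, and cysteine is sufficient for that. Zinc-free protein removes a likely inhibitor. The glovebox and gas-tight syringe address oxygen during the reaction, while gentle source conditions favour cluster survival. The no-IscS sample will help distinguish assembly from iron adducts.

The rate is less secure, because all your evidence comes from another buffer. Full conversion requires 20 µM sulfur, which is 100 turnovers per IscS, or four per minute throughout the run. With so little enzyme, any slowing could directly reduce the yield. A tenfold slower reaction, for example, would leave roughly 1 µM cluster even if the original rate just sufficed for completion.

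Could the exchange matter that much? Ammonium acetate is chosen because it is volatile, which doesn't make it chemically inert. At pH 8, a 200 mM solution contains about 10 mM free ammonia, a small nucleophile that could interfere with pyridoxal phosphate chemistry. Acetate also binds ferrous iron weakly, and the solution buffers poorly at this pH, so degassing can shift it by removing ammonia. None of this proves inhibition, but nothing you have measured excludes it. A flat trace would look like the no-IscS sample, leaving you unable to distinguish slow assembly from poor detection.

I therefore can't give you a defensible yield, and you could see little or no build-up in 25 minutes. Before the instrument day, run your anaerobic absorbance assay with the exchanged proteins in the exact spray solution, alongside Tris/NaCl. Use that rate to set the IscS concentration and reaction time for the afternoon.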